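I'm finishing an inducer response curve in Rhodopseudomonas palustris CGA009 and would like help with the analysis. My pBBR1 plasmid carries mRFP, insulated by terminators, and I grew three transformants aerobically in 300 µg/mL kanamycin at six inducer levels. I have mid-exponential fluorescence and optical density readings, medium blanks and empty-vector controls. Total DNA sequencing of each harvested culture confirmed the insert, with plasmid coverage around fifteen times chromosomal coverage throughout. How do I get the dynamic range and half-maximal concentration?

Most people would normalize fluorescence to cell density and fit a dose-response curve, and that is the right approach here.

The reason to hesitate with CGA009 is that kanamycin maintains some constructs poorly. With lacZ cargo or an RSF1010 origin, a growing culture can hold less than one plasmid per chromosome, so I usually start new builds with gentamicin. Your coverage, however, shows abundant plasmid at a steady level in the very cultures you measured. A shortage of plasmid is not shaping this curve, and you can keep both the marker and the data.

1. Subtract the medium blanks from fluorescence and optical density. Use only readings within the instrument's linear range.
2. Divide corrected fluorescence by corrected density for each well.
3. Subtract the corresponding empty-vector value to remove the cells' own fluorescence.
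4. Average any technical replicates, keeping the three transformants separate.
5. For each transformant, fit y = b + (m − b) × x^h / (K^h + x^h). Here x is inducer concentration, b is basal output, m is maximal output, K is the half-maximal concentration and h describes steepness.
6. Inspect the residuals and confirm that the highest concentrations approach a plateau. If they do not, extend the range before quoting m or K.
7. Calculate the dynamic range as m/b. If basal output is indistinguishable from background, give a lower bound based on your detection limit.
8. Report the mean and spread of K and m/b across transformants, and plot the individual points with the fits.

Describe the result as the population-average response of this construct during aerobic growth, and state the medium and antibiotic concentration in the legend.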